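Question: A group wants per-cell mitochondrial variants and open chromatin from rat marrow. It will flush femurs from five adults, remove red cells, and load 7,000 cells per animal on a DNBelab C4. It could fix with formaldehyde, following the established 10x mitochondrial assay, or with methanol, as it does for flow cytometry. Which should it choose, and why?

Model answer: The established assay earned its reputation with different droplet reagents. A step that covalently modifies the sample is validated only together with the reactions that follow it, because other reactions may be more easily inhibited.

On C4, formaldehyde leaves cell lines with under a fifth of their fragments mitochondrial, possibly because crosslinked protein stalls amplification. The same should be suspected in rat cells, where it would mean missed variants and overlooked clones.

Methanol is the better starting choice. On C4 it yields about two thirds mitochondrial fragments in cell lines, with improved transcription start site enrichment, and about half in mouse marrow. Use 1 mL of precooled absolute methanol for 10 minutes on ice, wash in cold PBS, and permeabilize in 0.1% NP-40. To confirm the advantage in rat, split one marrow between the fixatives and compare both measures at equal depth.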